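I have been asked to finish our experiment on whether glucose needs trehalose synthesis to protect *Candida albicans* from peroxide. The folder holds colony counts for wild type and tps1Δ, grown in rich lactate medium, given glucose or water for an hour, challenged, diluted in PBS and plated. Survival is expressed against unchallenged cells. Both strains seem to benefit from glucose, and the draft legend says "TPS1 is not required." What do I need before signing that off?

Ordinarily I would trust the unchallenged control to cancel handling losses, but that requires equal losses in every sample. PBS can kill tps1Δ within 20 minutes, apparently by hypoosmotic shock, and glucose or peroxide could change how many die. The protection might be false. Evidence is limited, so I will hold each strain, from each treatment, in PBS, medium and 1 M sorbitol for 20 minutes, then divide counts by those from medium. If sorbitol preserves recovery, I will repeat in it, with prototrophic strains and lower mutant peroxide doses. The legend must wait.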